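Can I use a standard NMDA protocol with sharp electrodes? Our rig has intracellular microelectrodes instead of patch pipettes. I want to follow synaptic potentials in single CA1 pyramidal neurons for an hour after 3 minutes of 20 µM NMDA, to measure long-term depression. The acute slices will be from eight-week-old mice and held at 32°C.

Standard practice is to rinse and wait, which assumes that every neuron repolarizes. Experience with these slices is that some never do, and excluding them can favor resistant cells. Changing electrodes leaves the NMDA exposure the same.

Chase the pulse immediately with the receptor blocker APV, 100 µM for 5 minutes. Your bath should contain 1.3 mM magnesium and 1 mM ascorbate all along. You will still get depression, although the recipe lacks a direct comparison with rinsing for cell loss. Run matched controls with APV only, and record every failed cell.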